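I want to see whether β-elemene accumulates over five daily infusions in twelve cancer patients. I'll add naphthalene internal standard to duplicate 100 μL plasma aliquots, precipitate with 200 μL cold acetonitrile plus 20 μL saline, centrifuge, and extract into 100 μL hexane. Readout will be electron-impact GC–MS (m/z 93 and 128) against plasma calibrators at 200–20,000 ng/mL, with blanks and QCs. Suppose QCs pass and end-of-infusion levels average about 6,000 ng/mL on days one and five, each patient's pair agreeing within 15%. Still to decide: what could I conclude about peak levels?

The measured level of about 6,000 ng/mL sits comfortably inside the calibration range, 30 times the lowest standard and under a third of the highest. Each patient serves as their own comparison, and passing QCs support accuracy on both days.

Could co-extracted plasma components distort the signal enough to hide a rise? Ion suppression is chiefly an electrospray problem, and gas-phase electron ionisation is much less susceptible. Matrix can enhance GC responses by masking active sites in the inlet, but β-elemene is a volatile hydrocarbon with little tendency to stick to them. Precipitation and hexane extraction remove proteins and most polar material, the plasma calibrators undergo the same treatment, and naphthalene corrects for much of the variation in extraction and injection. To conceal accumulation, any remaining effect would have to lower the analyte-to-standard ratio specifically on day five, by just enough to cancel the rise, in all twelve patients. That is implausible, so the concentrations can be taken at face value.

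For the report, I will calculate each patient's day-five to day-one ratio and give the geometric mean with its 95% confidence interval. With matching averages and every pair within 15%, the ratio will be close to 1. A difference of 15% is roughly 900 ng/mL here and is comparable to ordinary assay and sampling variation, so a very small rise could go unnoticed, whereas an increase of 50% would be obvious. This pattern is what I would expect if little of each dose remained in plasma by the next infusion.

I could conclude that end-of-infusion plasma β-elemene is essentially unchanged at about 6,000 ng/mL, with no meaningful accumulation in peak levels over five daily infusions on this regimen.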